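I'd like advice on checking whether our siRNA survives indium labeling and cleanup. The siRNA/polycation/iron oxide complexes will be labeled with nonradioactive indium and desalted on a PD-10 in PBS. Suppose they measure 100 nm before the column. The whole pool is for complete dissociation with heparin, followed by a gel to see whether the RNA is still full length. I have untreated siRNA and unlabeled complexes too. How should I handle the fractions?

Pool them and use them directly. On one PEG-coated iron oxide platform, indium-labeled complexes like yours come off a PD-10 in PBS with an added micron-scale population. That matters when the pool is to be injected, in which case it is filtered at 0.22 µm and the dose is calculated from the filtrate's measured concentration. You are going to take the particles apart, and your gel reads the length of the released RNA. Their former size doesn't enter into the answer, and filtering would only cost you sample.

1. Collect and combine the particle fractions using RNase-free buffer, tubes and tips. Mix gently before taking an aliquot so that it represents the pool.

2. Take enough for your stain to detect the RNA, remembering that the column dilutes the sample.

3. Add heparin under the conditions you use for complete dissociation. Treat the unlabeled complexes in the same way.

4. Prepare untreated siRNA with and without heparin, in the same buffer as the samples. These lanes mark the full-length position and show whether heparin affects migration or staining.

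5. Load the samples and controls beside a small-RNA ladder on a polyacrylamide gel. Use denaturing conditions if you want to resolve slightly shortened strands.

6. Run, stain and image the gel. Check that the unlabeled complexes give a clear free-RNA band, confirming that the release conditions work.

7. Compare the processed sample with the controls. A band level with untreated siRNA, without shorter products beneath it, indicates full-length RNA at the gel's resolution. Faster bands or a downward smear indicate degradation. A fainter band in the right place can simply reflect dilution.

Go straight from the column to the heparin, and judge integrity by where the RNA runs.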